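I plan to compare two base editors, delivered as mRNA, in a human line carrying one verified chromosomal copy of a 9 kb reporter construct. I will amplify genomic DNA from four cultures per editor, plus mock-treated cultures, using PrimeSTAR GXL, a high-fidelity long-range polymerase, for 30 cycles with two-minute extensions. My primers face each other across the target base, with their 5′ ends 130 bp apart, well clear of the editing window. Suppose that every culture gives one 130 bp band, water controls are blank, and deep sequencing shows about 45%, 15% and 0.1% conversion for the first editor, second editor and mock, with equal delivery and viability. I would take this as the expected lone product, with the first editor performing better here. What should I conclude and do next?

My primers have their 5′ ends 130 bp apart, so 130 bp is exactly the product I should get. What gives me pause is that two minutes with a long-range polymerase is far more than this needs. Could I be amplifying something longer too? On a circular 9 kb plasmid or a tandem array, extension could run around the circle or into the next copy. But I have one verified chromosomal copy, which offers neither route, and I see only one band. The generous extension looks harmless.

Could the reads come from something other than the cells' reporter? The editors arrived as mRNA, so I have introduced no plasmid carrying the target, and the blank water controls argue against contaminated reagents. Could editing change which molecules amplify? The primers sit well clear of the window, and a substitution should scarcely affect amplification of such a short fragment. Large deletions that remove a primer site would be invisible, but base editors generally make few. To turn a true 15% into an apparent 45%, about two thirds of the alleles would have to vanish, all from the unconverted pool. I find that implausible, especially with equal viability.

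Polymerase and sequencing errors cannot explain the result either. The mock went through the same 30 cycles and shows 0.1%, which is 150 times below the weaker editor. Nor is random sampling a likely source of a 30-point gap that holds across four cultures per editor. Equal delivery removes the most obvious remaining explanation, and with one target per cell, the read fractions should approximate the fractions of edited cells.

I am therefore confident that the band is the expected lone product and that the first editor gives about three times as much conversion at this site, in this line, at the dose and time tested. I will report the individual culture values alongside the mock and take the first editor forward for this target, leaving the PCR as it is.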